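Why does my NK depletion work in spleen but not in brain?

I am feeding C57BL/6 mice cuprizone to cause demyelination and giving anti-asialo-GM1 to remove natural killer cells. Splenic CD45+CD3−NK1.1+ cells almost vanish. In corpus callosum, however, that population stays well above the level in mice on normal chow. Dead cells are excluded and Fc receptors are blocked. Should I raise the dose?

**Best answer**

Hold the dose until you know that the survivors are lymphocytes. Your gate admits any CD3-negative leukocyte with NK1.1, and in symptomatic SOD1-G93A spinal cord that can include microglia and macrophages. Those microglia increase Klrb1c, the transcript for NK1.1, so they probably make the antigen and blocking won't help. Labs have not all agreed, and cuprizone may behave differently, so test it directly.

Repeat the stain with CX3CR1, F4/80, NKp46, CD49b and CD49a added, and display your persistent population on CD45 against CX3CR1. CX3CR1+ events with intermediate CD45 are likely microglia, while those with high CD45 are likely macrophages. Check F4/80 across the CD45-high events too, because bright CD45 doesn't make something a lymphocyte. Avoid a CD11b dump, which would discard mature NK cells.

Now judge depletion using only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells, with CD49a flagging type 1 innate lymphoid cells. If true NK cells persist, troubleshoot dosing and tissue access. If the remainder is myeloid, sort it and measure Klrb1c, and reconsider whether cuprizone raised NK numbers in the first place.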